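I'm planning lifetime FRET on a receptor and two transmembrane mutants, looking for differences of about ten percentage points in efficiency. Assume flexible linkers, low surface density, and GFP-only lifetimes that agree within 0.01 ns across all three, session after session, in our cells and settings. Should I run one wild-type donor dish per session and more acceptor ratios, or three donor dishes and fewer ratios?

Sharing a reference means fixing a value for samples in which you aren't measuring it, and any error there reappears in your answer. With receptor mutants that can be serious. A substitution nowhere near GFP can change its baseline by as much as FRET does, so ordinarily each variant needs its own donor-only cells, however normally it behaves.

The bias needs baselines that actually differ, though, and yours agree under the conditions you'll use. On a lifetime near 2.4 ns, 0.01 ns amounts to roughly 0.4 percentage points, against the ten you want to detect.

Take your first option. Use each session's wild-type donor lifetime for all three, keep the usual crowding control, and spend the spare dishes on donor-to-acceptor ratios from 1:1 to 1:40, measuring actual expression.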